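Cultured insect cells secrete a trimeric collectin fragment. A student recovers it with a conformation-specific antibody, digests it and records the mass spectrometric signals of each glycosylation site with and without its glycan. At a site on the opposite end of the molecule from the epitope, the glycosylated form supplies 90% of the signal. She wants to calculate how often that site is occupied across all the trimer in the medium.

Occupancy is G/(G + U), where G and U are the glycosylated and unglycosylated signals. Only captured molecules contribute. If the antibody captures a fraction f of trimers, then

overall occupancy = f × bound occupancy + (1 − f) × unbound occupancy.

The overestimate is therefore (1 − f) × (bound occupancy − unbound occupancy). Distance from the epitope appears nowhere. If half the trimers escaped and were 50% occupied, her 90% would be 20 points too high.

She therefore needs capture that ignores folding and glycans. She should tag the protein, capture it through the tag, isolate trimers by size exclusion and report their G/(G + U).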